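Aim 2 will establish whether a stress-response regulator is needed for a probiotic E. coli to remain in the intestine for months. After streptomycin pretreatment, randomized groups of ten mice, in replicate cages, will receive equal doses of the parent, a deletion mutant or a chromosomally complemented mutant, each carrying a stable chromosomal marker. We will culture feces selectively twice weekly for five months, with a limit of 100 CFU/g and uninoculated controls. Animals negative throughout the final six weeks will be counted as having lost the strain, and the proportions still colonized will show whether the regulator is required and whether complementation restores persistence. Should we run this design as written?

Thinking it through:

The inoculum passes through the stomach, grows in the intestine and leaves in feces, but its journey doesn't end there. Mice eat their own and their cagemates' pellets, so every shedding animal keeps dosing the cage. Five months of positive cultures could represent continuous residence or repeated loss and reacquisition.

Would that affect the strains equally? Probably not. Returning to the gut means surviving drying, starvation and gastric acid, just the conditions in which a stress regulator could matter. A mutant that lives perfectly well in the intestine might disappear because it recycles poorly. Complementation would restore recycling too, giving a convincing rescue with the wrong interpretation. Replicate cages help with statistical dependence but share this bias, and uninoculated controls only reveal stray contamination.

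Next I follow the bacteria onto the plate. Marker loss is a small concern with a stable chromosomal insertion, and twelve consecutive negatives make a chance miss of appreciable shedding unlikely. Still, feces mainly sample the lumen. A small mucosal population could remain while shedding below 100 CFU/g, and selective agar could further undercount a stressed mutant. Since the claim concerns remaining in the intestine, I would want the intestine itself to confirm loss. Recovery of competing flora after streptomycin worries me less, because all groups face it and it is part of the challenge.

I would not run this quite as written. I am confident that reingestion will occur, though unsure how much persistence depends on it. I would house the mice singly on raised grid floors with frequent cage changes, which removes cagemate transfer and reduces, without abolishing, self-reinoculation. I would also culture washed intestinal segments and their contents at the endpoint, with a nonselective recovery step before selection, and only then score an animal as cleared. A complemented defect under those conditions would be much better evidence that the regulator supports residence.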